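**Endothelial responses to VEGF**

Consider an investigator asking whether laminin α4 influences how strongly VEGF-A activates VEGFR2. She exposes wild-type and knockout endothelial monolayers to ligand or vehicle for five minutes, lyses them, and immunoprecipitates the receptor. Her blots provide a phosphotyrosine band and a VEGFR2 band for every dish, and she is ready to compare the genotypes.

A lysate contains receptors from every compartment, although only those at the surface could meet the added ligand. Removing a matrix protein may resize this accessible pool while leaving total receptor constant. If the pool halves and activation per accessible receptor doubles, phospho/total does not move.

The experiment therefore needs parallel monolayers, kept free of VEGF-A to avoid ligand-driven uptake. Treat them with membrane-impermeable biotin, quench, lyse, and collect labeled proteins on streptavidin. Cytosolic proteins should be absent from this fraction.

Three quantities follow, each scaled to wild type within the experiment. R is vehicle-subtracted phospho/total, S is captured VEGFR2 divided by a stable surface control such as transferrin receptor, and T is VEGFR2 in the input. Activation per surface receptor is R × T/S, which becomes R/S when totals agree. Compute it before averaging replicates, and present it beside R and S.

Support for this index comes from one receptor system in culture, so the direction and size of any VEGFR2 shift must be measured. Equal surface fractions leave the original comparison intact.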